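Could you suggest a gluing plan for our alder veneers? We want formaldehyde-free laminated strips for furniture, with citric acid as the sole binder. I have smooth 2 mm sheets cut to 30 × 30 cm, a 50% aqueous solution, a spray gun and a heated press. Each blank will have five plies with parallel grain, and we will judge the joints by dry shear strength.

Spray just one face per joint, using 12 g of solution (134 g/m²), and mate it with bare wood. Coating both sides seems thorough, but in poplar it can make the plies separate badly. Dry the sheets for six hours at 60 °C. Press at 180 °C, holding 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively. The warning rests on qualitative evidence, and alder may behave differently, so first make a few blanks each way, inspect their cut edges and check that dry shear reaches 1 N/mm².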